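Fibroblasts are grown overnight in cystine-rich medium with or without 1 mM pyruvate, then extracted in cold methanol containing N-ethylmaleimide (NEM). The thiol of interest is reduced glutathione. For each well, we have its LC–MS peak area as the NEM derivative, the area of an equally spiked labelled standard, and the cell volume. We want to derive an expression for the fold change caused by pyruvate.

Divide the glutathione–NEM area by the standard's area, as usual. Capping yields a signal proportional to free thiol plus any reversibly bound thiol it releases. For cysteine, the second term matters, because pyruvate traps it as a thiazolidine. Closing that ring requires a free amino group next to the thiol-bearing carbon. Here the analyte is glutathione, whose cysteine nitrogen is in a peptide bond, so the thiazolidine term vanishes. The area ratio R is thus proportional to reduced glutathione. With cell volume V, the fold change is mean(R/V) with pyruvate divided by mean(R/V) without it.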